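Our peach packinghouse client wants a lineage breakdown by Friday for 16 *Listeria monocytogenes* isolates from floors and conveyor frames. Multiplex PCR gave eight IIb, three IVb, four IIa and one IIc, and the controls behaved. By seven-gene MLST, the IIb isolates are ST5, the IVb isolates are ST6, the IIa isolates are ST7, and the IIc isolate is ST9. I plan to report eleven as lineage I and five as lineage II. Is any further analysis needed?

A quick conversion from serogroup to lineage can count lineage III isolates as lineage I. Some lineage III strains have ORF2819 and give the IIb pattern, and that lineage can be common where fruit is packed. The concern arises when an isolate has a novel sequence type (ST), particularly one two or more alleles away from everything known. Such an isolate needs a sequence tree with references from all four lineages.

All of your isolates, however, have established STs of known lineage. Your reading is right, and you can finish the report as planned.

1. Confirm in your existing MLST output that each isolate has an exact match at all seven loci, as an ST assignment requires.
2. Look up the four STs in the Institut Pasteur *Listeria* database and note the clonal complex, lineage and date of access. ST5 and ST6 belong to CC5 and CC6 in lineage I. ST7 and ST9 belong to CC7 and CC9 in lineage II.
3. Set those lineages beside the PCR results. IIb and IVb fit lineage I, while IIa and IIc fit lineage II, so there is no conflict to resolve.
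4. Add up the isolates. Eight ST5 and three ST6 make eleven in lineage I. Four ST7 and one ST9 make five in lineage II.
5. Give the client a table with separate columns for sampling site, PCR serogroup, ST, clonal complex and lineage. Keep the heading "PCR serogroup," since you did not determine serotypes with antisera.

For the methods, you could write, "Lineages were assigned from established seven-gene sequence types and agreed with the PCR serogroups."

This question calls for no new tree, genome sequencing or repeat PCR, and the eight IIb isolates need no provisional label. You can send the report on Friday.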